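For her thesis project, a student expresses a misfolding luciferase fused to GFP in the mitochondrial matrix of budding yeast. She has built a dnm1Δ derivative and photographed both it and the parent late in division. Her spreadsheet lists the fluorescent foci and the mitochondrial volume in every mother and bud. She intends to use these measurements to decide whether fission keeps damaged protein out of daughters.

**1. If mutant buds inherit no more foci than wild-type buds, is fission unnecessary?**

That would not follow. Without Dnm1, fusion continues and turns the mitochondria into nets, where aggregates preferentially cluster. Fewer separate bodies have fewer chances to enter the bud, which can hide or even reverse a retention defect. Her volume measurements cannot repair this, because foci are not distributed in proportion to volume.

**2. Which strains should she make next?**

Starting from her dnm1Δ strain to protect mitochondrial DNA, she should delete FZO1. This double mutant lacks fission yet remains tubular, making it her main test. She should separately make dnm1Δ mgm1Δ, whose presumably discontinuous matrix should limit any remaining clustering. The single mutant becomes a shape control.

**3. What would support her hypothesis?**

After inducing the reporter for about 90 minutes, she should track foci for at least 90 more and score buds in 150–300 cells per strain. She should expect slower clustering and greater inheritance in dnm1Δ fzo1Δ, and stronger effects in dnm1Δ mgm1Δ. This would implicate fission and fusion jointly, since both strains lack both.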